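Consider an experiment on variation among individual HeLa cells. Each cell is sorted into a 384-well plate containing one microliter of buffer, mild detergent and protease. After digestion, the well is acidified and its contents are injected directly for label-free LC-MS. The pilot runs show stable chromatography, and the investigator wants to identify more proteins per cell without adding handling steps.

The mix contains no reductant, so cysteines can remain in disulfides or oxidize, leaving their peptides unidentified. Include fresh dithiothreitol (DTT), starting at 1 mM, and omit only alkylation. DTT keeps thiols free during digestion, and prompt acidification to about pH 2 suppresses reoxidation. Search with unmodified cysteine, because fixed carbamidomethylation would hide the recovered peptides. Gains may approach a fifth more precursors and a tenth more proteins. Results differ between laboratories, so confirm the benefit against DTT-free wells on the same plate, with match-between-runs disabled.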